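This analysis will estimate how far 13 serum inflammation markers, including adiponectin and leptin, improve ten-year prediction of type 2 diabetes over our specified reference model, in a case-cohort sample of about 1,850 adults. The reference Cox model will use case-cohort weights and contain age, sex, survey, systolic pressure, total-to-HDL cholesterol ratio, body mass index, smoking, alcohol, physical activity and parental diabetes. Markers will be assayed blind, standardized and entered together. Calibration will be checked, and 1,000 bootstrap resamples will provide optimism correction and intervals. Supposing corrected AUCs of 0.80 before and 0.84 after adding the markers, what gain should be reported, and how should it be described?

The gain will be read as the difference between the two optimism-corrected AUCs, with its interval obtained by refitting both models within each bootstrap resample. Because the correction allows for fitting 13 additional predictors, the difference estimates their improvement in discrimination among similar adults.

One consideration is that the reference model includes body mass index but not waist circumference, so adiponectin and leptin might earn some credit by conveying information about fat that it misses. Body mass index and waist circumference are strongly correlated, however, and sex, blood pressure and the cholesterol ratio already capture part of the remaining difference. Adding waist might trim the increment somewhat, but that would answer a question about a different reference model. Our question is what the markers add to the one specified, and any information they carry about abdominal fat is a legitimate part of that contribution. The estimate therefore needs no discount.

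We will report a gain in AUC of 0.04, from 0.80 to 0.84, with its 95% bootstrap interval, the calibration results and the list of reference predictors. This means that a person who develops diabetes is ranked above one who does not in about 84 of 100 such pairs, compared with 80 before. We will describe it as a moderate, internally validated improvement in ten-year discrimination from the 13 markers jointly, over the specified reference model.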